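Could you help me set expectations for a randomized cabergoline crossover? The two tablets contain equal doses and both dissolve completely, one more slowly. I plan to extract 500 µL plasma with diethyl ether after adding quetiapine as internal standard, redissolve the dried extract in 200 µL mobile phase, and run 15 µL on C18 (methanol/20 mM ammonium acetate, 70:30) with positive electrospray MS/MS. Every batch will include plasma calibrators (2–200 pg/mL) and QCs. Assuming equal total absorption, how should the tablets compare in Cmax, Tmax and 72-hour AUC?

Let's start with what dissolution changes. The same amount enters the body, but one tablet delivers it over longer, giving distribution more time to flatten the peak. Cabergoline's half-life is roughly three to four days, so a modest absorption delay moves very little exposure beyond 72 hours.

Could the assay distort that picture? Quetiapine is chemically different from cabergoline, so plasma components could suppress their signals unequally. But ether extraction leaves proteins, salts and much of the phospholipid behind, and our plasma calibrators absorb the average effect. Differences between people largely cancel because we compare each person with themselves. To fake a tablet difference, suppression would have to track formulation across randomized periods, which is unlikely. The usual validation across several plasma lots is enough.

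So we expect the slower tablet to have a lower Cmax, a later Tmax and nearly the same 72-hour AUC, with a ratio close to 1 and probably within a few percent before sampling noise. The size of the peak difference depends on how much dissolution limits absorption. If both tablets dissolve quickly relative to uptake, we may barely resolve the changes in Cmax and Tmax.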